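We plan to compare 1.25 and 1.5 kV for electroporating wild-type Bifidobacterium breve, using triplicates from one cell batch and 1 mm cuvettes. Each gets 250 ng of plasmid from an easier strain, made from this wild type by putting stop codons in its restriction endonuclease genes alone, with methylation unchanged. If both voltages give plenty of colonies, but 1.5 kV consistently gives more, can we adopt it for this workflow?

Best answer: Sourcing DNA from an easier strain can be risky. Its methylation may leave the recipient's sites uncovered and probably add targets for other nucleases, so that it transforms worse than unmethylated plasmid, even within a species.

That requires the two strains to mark their DNA differently. Yours share the same pattern, because the donor is the recipient with only its cutting disabled. The plasmid arrives looking like the wild type's own DNA.

So yes, adopt 1.5 kV as the better of those settings. A recipient-derived donor with intact methylation is the preferred source, and you can carry on with 250 ng per 100 µL of cells.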